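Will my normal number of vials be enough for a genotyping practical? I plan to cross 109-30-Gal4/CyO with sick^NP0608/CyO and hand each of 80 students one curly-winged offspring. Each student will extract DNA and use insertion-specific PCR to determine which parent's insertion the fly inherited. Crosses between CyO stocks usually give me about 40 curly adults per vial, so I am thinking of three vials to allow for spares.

Yes, your usual estimate applies, because you are collecting the curly flies.

This pair causes trouble when someone needs both insertions in one adult. The driver 109-30-Gal4 is inserted in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608. That finding is only briefly documented, so survivors are possible, but few or no straight-winged adults are expected in place of the textbook third. It is the reason to identify a driver's host gene and try a small cross before scaling up to collect driver-over-mutant flies.

Each of your students' flies, however, has CyO and just one insertion, like one of its parents. A quarter of the zygotes are 109-30-Gal4/CyO and another quarter are sick^NP0608/CyO, whatever becomes of their siblings. Curly flies will make up nearly all the adults, but their number per vial should be ordinary, with the two genotypes about equally common.

At your normal yield, three vials will supply roughly 120 curly adults for 80 students. Go ahead with the three.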